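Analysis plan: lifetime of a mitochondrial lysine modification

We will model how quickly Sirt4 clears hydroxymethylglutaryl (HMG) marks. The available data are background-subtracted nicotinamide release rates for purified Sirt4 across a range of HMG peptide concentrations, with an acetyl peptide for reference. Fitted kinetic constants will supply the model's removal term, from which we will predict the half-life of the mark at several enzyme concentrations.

These rates arise from two processes that both release nicotinamide: completed deacylation and peptide-stimulated NAD⁺ hydrolysis. Acetyl peptide gives essentially only the first. HMG peptide, although readily accepted, drives both, and only about 40% of turnover yields product. Peptide-free backgrounds omit the stimulated hydrolysis. Uncorrected constants would thus make removal about 2.5 times too fast.

We will first pair nicotinamide readings with starting and final aliquots quenched 1:1 in 0.5% trifluoroacetic acid. LC-MS against standards will quantify both peptide forms, giving f = product formed / net nicotinamide. We will require balanced substrate loss and product gain, and an acetyl f near 1. Failures will prompt checks of calibration and recovery.

If f is stable across times and concentrations, the half-life well below KM will be ln 2 / (f × apparent kcat/KM × [Sirt4]). Otherwise, we will fit direct product rates.

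Draft simulations will use f = 0.4, a weakly established value that our calibration will replace. Predictions will apply only to peptide until intact proteins are tested.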